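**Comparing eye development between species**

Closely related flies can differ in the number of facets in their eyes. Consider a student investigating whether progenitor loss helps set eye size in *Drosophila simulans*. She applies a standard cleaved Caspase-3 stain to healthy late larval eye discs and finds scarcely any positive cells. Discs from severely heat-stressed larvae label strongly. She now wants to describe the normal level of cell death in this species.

The essential step is to stain untreated siblings for cleaved Dcp-1, a fly effector caspase, before describing death as rare. In *D. melanogaster*, the Caspase-3 antibody can respond well to induced apoptosis while overlooking progenitors that die normally just ahead of the morphogenetic furrow. A bright stressed disc thus cannot validate a dark healthy one.

Run the two rabbit antibodies on separate, parallel samples, trying Dcp-1 at 1:200 and including stressed discs to confirm that it reacts in this species. Mark the furrow with phalloidin and acquire confocal stacks. On maximum projections, trace the eye field anterior to the furrow, then divide its positive area by its total area. Keep the threshold and imaging conditions uniform. Where genetic tools permit, verify any signal by suppressing *reaper*, *hid* and *grim* together, which should nearly abolish it.

A Dcp-1 band is not seen consistently across laboratories even in *D. melanogaster*, so each species needs its own comparison. Should both stains remain faint, the defensible conclusion is that little death was detected, which falls short of showing that none occurs.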